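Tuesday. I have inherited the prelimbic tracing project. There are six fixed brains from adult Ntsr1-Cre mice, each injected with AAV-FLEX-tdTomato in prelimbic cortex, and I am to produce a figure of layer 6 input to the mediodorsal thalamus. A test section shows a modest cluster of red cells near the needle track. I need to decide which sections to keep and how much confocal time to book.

Prelimbic cortex is medial prefrontal, where labs' Ntsr1-Cre results are mixed. I could have sparse layer 5a cells densely innervating accumbens, with none in layer 6 (GN220), or mostly layer 6 corticothalamic cells plus scattered layer 5 cells (listed as GN209). Whether founder line causes this is untested, so I must check these brains.

I will confirm our line, immunostain tdTomato, and counterstain for calbindin and Ctip2, whose bands flank 5a, plus FoxP2 for layer 6. Then I will count cells and image both accumbens and thalamus. Thalamus alone could make good injections look failed.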